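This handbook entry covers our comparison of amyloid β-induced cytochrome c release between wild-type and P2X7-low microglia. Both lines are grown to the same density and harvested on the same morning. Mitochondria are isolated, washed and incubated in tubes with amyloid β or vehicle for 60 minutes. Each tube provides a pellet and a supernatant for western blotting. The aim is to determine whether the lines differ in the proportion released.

Use the ordinary released fraction for this assay. That calculation can mislead when intact microglia are treated for hours, because they appear to export cytochrome c in microvesicles, with P2X7-dependent loading. Such experiments call for vesicle collection and a comparison of mitochondrial loss against untreated controls. Here, the mitochondria are isolated before treatment. No cells are present to shed vesicles, and the released protein enters the supernatant that you sample.

1. Put equal amounts of mitochondrial protein into equal volumes of buffer. This keeps the dose per amount of mitochondria comparable between lines.
2. Incubate a vehicle tube beside each treated tube. Isolation damages some outer membranes, and that background can vary between preparations. Reserve an equal, unspun aliquot as the input sample.
3. At 60 minutes, spin the tubes at 10,000 × g for 10 minutes at 4°C. This sediments mitochondria and leaves released cytochrome c in solution.
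4. Transfer the entire supernatant, and dissolve the pellet to the same final volume. Equal loading volumes will then represent equal shares of the reaction.
5. Blot the supernatant (C), pellet (M) and input on one membrane, within the linear range of detection. The signals must share a scale before they can be added.
6. Probe for COX IV. It should stay in the pellet, and its presence in the supernatant indicates carryover that would inflate release.
7. Confirm that C + M is close to the input, which catches losses during handling.
8. Calculate R = 100 × C/(C + M) for each tube, and subtract the matching vehicle value. The two fractions cover the whole reaction, so this gives the release due to amyloid β.
9. Report the difference between lines in percentage points, with a confidence interval across independent isolations. Tubes from a single isolation are technical replicates.

No vesicle fraction or export correction is needed.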